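Seeing two vesicle fusion proteins glow as a pair, a synapse researcher would reasonably take the terminal to be ready to fire. But cutting their unlabeled third partner abolishes release while leaving bright spots at terminals. The remaining two probably still associate, without forming a working machine.

In pooled editing of essential bacterial genes, early sequencing likewise detects variants that later drop out, probably because surplus enzyme activity cushions the damage for a while. Both readouts award a pass before the decisive requirement has been tested.

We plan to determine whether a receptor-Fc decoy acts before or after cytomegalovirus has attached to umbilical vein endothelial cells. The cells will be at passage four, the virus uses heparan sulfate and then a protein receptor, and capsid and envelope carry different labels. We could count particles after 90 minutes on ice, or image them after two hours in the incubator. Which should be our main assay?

The first option interrupts a multistep process and treats whatever is present as complete. Such counts include intermediates that would never succeed. Tethered particles would correspond to the unfinished protein pairs and doomed variants, making attachment look intact and shifting the blame downstream. Unlike the bacterial assay, this one needs different conditions as well as time.

Choose the incubator, and keep ice as a comparison. A decoy that leaves cold binding unchanged can halve particle retention at 37°C, so ice alone cannot establish a post-attachment block. The discrepancy rests on one inhibitor and is not yet explained.

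1. Preincubate virus for two hours at 37°C with decoy, inactive Fc protein or buffer, and use each mixture at both temperatures.
2. Add it to warm cells for 20 minutes, change to medium with the same treatment, and fix after another 100 minutes.
3. Count all particles per cell, without protease stripping.
4. Separately calculate the fraction of capsids lacking envelope signal.
5. Report a block confined to penetration only when that fraction falls and both binding counts are normal.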